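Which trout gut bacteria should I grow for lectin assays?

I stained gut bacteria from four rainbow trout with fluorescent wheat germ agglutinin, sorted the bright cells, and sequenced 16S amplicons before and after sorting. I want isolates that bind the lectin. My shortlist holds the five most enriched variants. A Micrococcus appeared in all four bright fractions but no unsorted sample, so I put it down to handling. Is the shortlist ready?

Best answer: Add the Micrococcus. Sorting can concentrate a binder that was too rare to detect beforehand, and even a cell from your hands may have been collected because it binds. Leave it unscored, since any enrichment value would depend on an invented denominator. Unless it reaches similar levels in reagent blanks, sheath fluid or negative fractions of equal cell number, grow it and check that competing N-acetylglucosamine reduces its staining. How often such candidates pass is poorly known. Whether it lives in trout needs separate evidence, such as qPCR on the original gut contents.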